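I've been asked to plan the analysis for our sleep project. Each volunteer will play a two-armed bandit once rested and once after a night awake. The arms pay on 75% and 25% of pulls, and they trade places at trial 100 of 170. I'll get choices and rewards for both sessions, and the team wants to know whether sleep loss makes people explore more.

Normally I'd fit values and call every lower-valued pull exploratory, but once the values cross, that includes simply sticking with the old arm. A tilt towards habit keeps this score raised for dozens of trials in a basal ganglia model, so I need to allow for that possibility in tired people.

I'll begin with a rough, unproven check, comparing the sleep effect just before trial 100 with the effect late in the session. Matching increases would suggest general randomness. An increase only afterwards, in streaks on the old arm, could be habit or slow relearning.

My first attempt at separating them will be a trace for each arm, starting at zero: H ← H + η(c − H), where c is 1 for the pulled arm and 0 for the other. I'll fit P(old) = logistic(βΔQ + κΔH), with value and trace differences taken as old minus new and η free. Then I'll compare letting sleep alter κ, β or the value learning rate.

I'll also feed my pipeline simulated players with each of those changes. Unless it sorts them correctly, I'll write "lower-value choice rate" and list the rival readings.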